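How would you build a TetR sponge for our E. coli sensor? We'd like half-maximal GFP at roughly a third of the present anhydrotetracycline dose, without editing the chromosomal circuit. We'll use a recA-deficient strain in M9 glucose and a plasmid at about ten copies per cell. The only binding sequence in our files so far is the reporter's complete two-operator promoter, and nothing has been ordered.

That file contains the sites you need interleaved with signals for a different protein. Copy such a region wholesale and you copy its other activities too, which can leave each site less useful than it looks on a map. In your case, RNA polymerase could initiate at every repeat, GFP or no GFP, and may hamper TetR. That explanation is tentative, but the practical cost is clear enough: you would need more repeats for the same shift.

Operator for operator, you will sequester more TetR by leaving the rest of the promoter behind. Order only the operators, separated by differing spacers of 10–30 bp. Check that the design contains no sigma factor binding elements, and put a terminator after it.

Start with 10, 20, 40 and 80 operators, or about 100–800 sites per cell. A few hundred per plasmid can flatten the response altogether, depending on how much TetR you make. Titrate each against the empty backbone, going well below your target dose. As the midpoint comes down, leak will climb and fold induction will shrink, so record all three. Take the smallest array that achieves your threefold shift, and confirm its length by digest after passaging.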